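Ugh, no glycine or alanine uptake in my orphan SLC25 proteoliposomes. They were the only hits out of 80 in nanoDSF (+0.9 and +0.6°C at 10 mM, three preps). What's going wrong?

My best bet is that glycine and alanine aren't the substrates. At just 10 mM, both can raise a mitochondrial carrier's Tm by up to about 1°C regardless of what it transports. Three preps make the shifts reproducible, but two similar compounds can share a nonspecific effect and top a screen that lacks the true substrate. Binding by fragments of a larger substrate is possible but less likely. Real substrates can also give no shift, so the other 78 aren't excluded.

The quickest check is to melt your orphan and several carriers with unrelated substrates, such as the ADP/ATP, phosphate and oxoglutarate carriers, with both compounds at 10 and 50 mM. Match pH, buffer, detergent and lipid, and measure each shift against that protein's own baseline. If the others respond similarly, drop both hits. Some carriers do transport these amino acids, so a shift well above the others would justify more work on uptake. Titrating at 1, 3, 10 and 30 mM alongside D-alanine, beta-alanine and sarcosine can add support, but nonspecific shifts also grow with dose. Without the other carriers, treat the screen as having no convincing hit.

The next possibility is a missing counter-substrate, since many SLC25 members are strict exchangers. If your liposomes held only buffer, load them with 10 to 20 mM of the same amino acid, remove the external pool by gel filtration, and add tracer outside. Try 0.1 and 1 mM over 30 seconds to an hour, because a weak substrate may barely register at low micromolar concentrations. Include an inward proton gradient in one set, and run loaded protein-free liposomes throughout, as these small amino acids leak appreciably.

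Third, the carrier may be inactive after reconstitution, or the vesicles leaky. Take a known carrier, such as the ADP/ATP carrier, through the same procedure, and check your orphan's incorporation by flotation and a gel. If the control fails, look at detergent removal first and include about 5% cardiolipin. If it works, your method is sound, although the orphan itself could still be inactive.

If the shifts prove nonspecific or exchange stays flat, move to candidates suggested by the closest characterised relatives and the substrate contact points on helices 2, 4 and 6. Rescreen with those, including cofactors and larger amino acid derivatives such as glutathione. You can also bypass melts by loading liposomes with a metabolite mixture and following exchange by LC-MS, or look for accumulating or depleted metabolites in mitochondria from a knockout.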